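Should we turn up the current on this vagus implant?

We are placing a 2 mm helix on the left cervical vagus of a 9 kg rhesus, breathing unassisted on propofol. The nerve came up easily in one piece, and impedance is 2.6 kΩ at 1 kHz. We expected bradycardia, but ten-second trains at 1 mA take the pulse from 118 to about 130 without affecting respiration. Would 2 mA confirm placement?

Best answer: Leave the current alone and inspect the nerve. That one piece may be vagus plus sympathetic trunk, which can be fused in this species. More current could drive both harder, and good impedance does not distinguish them.

Remove the helix and examine about 3 cm under magnification. Follow the trunk all the way, because it can join midway. Free it if it is merely adjacent. If it is fused, make an exception to preserving the epineurium: open it delicately and ease the nerves apart, sparing the fascicles. Replace the contacts and then the anchor, leaving the trunk outside them all.

Also lengthen your trains to 30 seconds, since respiration takes around 15 seconds to respond. Use 30 Hz biphasic pulses, 100 µs per phase, with at least 30 seconds off before and after. Restart at 0.2 mA and work upward until 100 × (rate − baseline) / baseline is reproducibly below −20 for breathing, typically near 1 mA. Expect only slight cardiac slowing.

Little evidence backs this reading of tachycardia, so check whether it disappears after reseating. Even then, sympathetic fibers may remain within the vagus itself.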